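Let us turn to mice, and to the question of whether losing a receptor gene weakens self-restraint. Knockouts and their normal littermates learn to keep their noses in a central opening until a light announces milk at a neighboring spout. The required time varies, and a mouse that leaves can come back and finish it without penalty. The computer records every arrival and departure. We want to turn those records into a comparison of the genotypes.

The usual approach is to count early arrivals at the spout, but that captures only the impulses a mouse carries to completion. Picture one that pulls out three times, returns each time and finally responds to the light. Its score is perfect.

So keep two scores. Call an early spout entry a false alarm, and call a quick withdrawal and return before the light, without a spout visit, a premature initiation. Blind to genotype, screen out sensor flicker and long absences. Drop correction trials, then divide each mouse's counts by its trials. Our imaginary mouse contributes three initiations from a single trial.

Next, compare genotypes on both rates at short and long holds, defined in advance, accounting for sex and repeated measures. Long holds strain restraint most, and initiations can expose differences there that false alarms miss.

In rats, expect several initiations for every false alarm. Check that ratio in your mice and watch some video before assuming it carries over. Measure general activity too, because a hyperactive knockout might also withdraw more.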